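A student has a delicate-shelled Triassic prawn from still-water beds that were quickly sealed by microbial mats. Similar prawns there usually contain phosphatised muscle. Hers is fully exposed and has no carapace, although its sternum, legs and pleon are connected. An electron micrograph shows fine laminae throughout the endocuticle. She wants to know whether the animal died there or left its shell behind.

Thin-shelled prawns can leave moults as finely laminated as their carcasses.

Question 1. Does her micrograph make a carcass probable?

No. That inference was borrowed from lobsters and can fail in prawns, though how often is unknown.

Question 2. What should she examine?

She should search the entire body for muscle in visible and ultraviolet light, then compare spectra from empty-looking areas with local muscle and cuticle.

Question 3. How should she decide?

Muscle means a carcass. Its verified absence in these beds means a moult, which the selective carapace loss would reinforce.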